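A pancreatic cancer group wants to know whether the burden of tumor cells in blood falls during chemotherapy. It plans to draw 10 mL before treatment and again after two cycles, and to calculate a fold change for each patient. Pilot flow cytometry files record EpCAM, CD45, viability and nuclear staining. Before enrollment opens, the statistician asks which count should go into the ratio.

The usual choice is the EpCAM-positive, CD45-negative count, which confuses a change in cell number with a change in surface markers. Tumor cells can gain CD45, for instance from leukocyte vesicles. If a fraction f of N cells carries it, that gate sees N(1 − f). Hence:

Observed fold change = true fold change × (1 − f after) / (1 − f before).

Because f varies between patients and need not hold steady during treatment, those cells must be counted at every draw.

Leukocytes then need another identifier, so pool CD3, CD14, CD16, CD19, CD20 and CD56. Among live, nucleated, EpCAM-positive cells lacking this lineage signal, call the CD45-negative count A and the CD45-positive count B.

Pancreatic tumor cells can also carry CD16, so A + B may still fall short. Collect lineage-positive, EpCAM-positive events separately, and let C be those verified by imaging and ideally copy-number profiling. It follows that:

Cells per mL = (A + B + C) / blood volume.

Use this in the ratio and report each term. Evidence for the purity of B and C is limited, so profile both and measure healthy-blood background. Prognostic cutoffs established for CD45-negative counts do not apply to the sum.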